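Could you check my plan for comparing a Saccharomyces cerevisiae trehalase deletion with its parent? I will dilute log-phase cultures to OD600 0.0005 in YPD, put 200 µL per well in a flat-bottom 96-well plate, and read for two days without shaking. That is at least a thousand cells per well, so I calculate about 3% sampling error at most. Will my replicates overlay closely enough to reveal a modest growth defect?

Each curve will come from cells that sink and divide where they land. At your density, expect separate microcolonies with bare plastic between them. The beam crosses only part of the floor, so the signal depends on colony placement. Your replicates will probably disagree visibly despite containing nearly equal numbers of cells. The 3% calculation leaves this out.

You need a continuous settled lawn, which I would establish as follows.

1. Raise the starting OD600 to about 0.01, based on a standard spectrophotometer reading.
2. Keep the 200 µL volume, since shallower cultures tend to form mounds.
3. Leave shaking off and read every 20 minutes.
4. Pilot both strains at 0.0025, 0.005, 0.01 and 0.02, with at least four wells each.
5. Examine the floors after a day. Adopt the lowest density at which both strains give uniform coverage and overlapping replicates.

Do run the pilot, because 0.01 rests on limited evidence and your reader may differ. If you see distinct colonies, add more cells before you investigate your pipette.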